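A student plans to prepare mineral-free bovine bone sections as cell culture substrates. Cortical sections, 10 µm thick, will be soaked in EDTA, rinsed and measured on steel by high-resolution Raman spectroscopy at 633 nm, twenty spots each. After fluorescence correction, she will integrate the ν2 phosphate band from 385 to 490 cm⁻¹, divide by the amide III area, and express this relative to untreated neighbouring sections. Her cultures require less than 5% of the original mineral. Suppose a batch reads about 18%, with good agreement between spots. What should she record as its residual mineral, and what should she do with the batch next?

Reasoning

What does her 18% actually measure? It is the area in a spectral window, scaled to protein and then to untreated bone. It equals residual mineral only if that area falls to zero when the mineral is gone.

Could the sections have an undissolved core? That is possible after a brief soak. But they are only 10 µm thick, so EDTA has little distance to travel. I would also expect incomplete extraction to be somewhat patchy. Could the support interfere? Steel contributes very little Raman signal. Could amide III have changed? It may shift somewhat on demineralisation, but it would have to shrink more than threefold to turn 5% into 18%.

So is the window empty in mineral-free bone? I doubt it. Collagen has weak skeletal deformation bands in this region. The ν2 phosphate band is itself modest, and her window is over 100 cm⁻¹ wide. The matrix could therefore supply a sizeable share of the original area. Would fluorescence correction remove it? No, because it is real Raman scattering. Would her controls reveal it? Untreated neighbours fix only the top of the scale. Collagen is present at every spot, so it would give just the agreement she sees.

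Can I call the batch clean, then? Not yet. I think a collagen floor probably explains much or all of the reading, but it could conceal more than 5% true mineral. The much stronger ν1 phosphate band near 960 cm⁻¹ should help tell these apart.

She should record residual mineral as undetermined, with 18% noted only as the relative band ratio. She should hold the batch without further EDTA and check for loss of the 960 cm⁻¹ apatite peak. Then she should measure calcium in acid digests of a few treated and untreated sections of matched area. If less than 5% remains, as I expect, she can use the batch.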